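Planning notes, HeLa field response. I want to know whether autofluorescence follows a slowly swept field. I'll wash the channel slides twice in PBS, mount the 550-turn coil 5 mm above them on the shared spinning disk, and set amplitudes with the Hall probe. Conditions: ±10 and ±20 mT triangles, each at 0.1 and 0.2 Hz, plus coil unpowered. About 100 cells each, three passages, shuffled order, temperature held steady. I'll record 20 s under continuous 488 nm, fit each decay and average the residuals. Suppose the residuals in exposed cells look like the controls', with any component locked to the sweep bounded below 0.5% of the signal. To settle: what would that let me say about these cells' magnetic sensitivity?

I could say that, in PBS under 488 nm excitation, these cells' average autofluorescence does not follow ±10 or ±20 mT sweeps at 0.1 or 0.2 Hz by as much as 0.5% of the signal. That is a sound negative result with a stated upper limit. It leaves open smaller responses and magnetic effects on processes that this fluorescence doesn't report.

Each recording covers two or four full sweeps, so a response would repeat at the sweep frequency, or at twice that if it depends only on field magnitude. A smooth decay fit would leave most of that in the residuals. Three passages, shuffled order and steady temperature make it unlikely that one odd culture or a drift explains the null.

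Could stray fields from the shared microscope expose the controls and erase the contrast? They would have to reach millitesla levels at the sample, enough to saturate a response already. Earth's field is about 0.05 mT, and equipment fields at a stage are typically of that order or less, roughly 200 to 400 times below my peaks. They are also common to all conditions and not synchronized with the sweep. Adding such a background would only shift the zero crossings very slightly, leaving the field excursion intact.

The unpowered coil is therefore an adequate control. I'll run as planned and report this outcome as no detectable sweep-locked response, bounded below 0.5% under these conditions.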